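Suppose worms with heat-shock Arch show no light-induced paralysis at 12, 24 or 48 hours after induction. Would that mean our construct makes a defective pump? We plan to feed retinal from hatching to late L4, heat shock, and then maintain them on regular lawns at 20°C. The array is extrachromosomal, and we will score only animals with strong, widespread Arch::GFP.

**Best answer:** Array loss would be the usual suspect, but scoring only broadly fluorescent worms takes care of it.

Notice instead that two things which must meet are provided at different times. If the earlier one disappears quickly, even a flawless later one stays idle, and waiting longer won't help. Unbound retinal probably becomes too scarce about 6 hours after feeding stops, while Arch takes around 12 to become fully effective. A sound construct would also fail at all three of your time points, so you couldn't call yours defective.

Arch needs dietary retinal during the period when the protein exists. At 24 hours, put some nonresponders on bacteria with 500 µM retinal for at least 3 hours and retest. If they now stop, the pump works and was missing its cofactor. To judge the construct in future, keep the worms on retinal after heat shock and score at 12 to 24 hours.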